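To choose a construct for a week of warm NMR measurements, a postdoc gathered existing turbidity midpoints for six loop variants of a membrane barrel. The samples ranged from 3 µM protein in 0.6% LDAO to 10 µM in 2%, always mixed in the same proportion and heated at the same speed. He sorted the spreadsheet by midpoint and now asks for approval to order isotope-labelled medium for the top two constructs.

The order should wait, because the ranking may reflect how concentrated each sample was. A constant proportion does not put these scans on one scale. When protein and LDAO increase together, the midpoint can increase too, as the detergent's protection seems to win even after micelles vastly outnumber barrels. Look first at whether the leaders were the most concentrated samples, then rebuild the ranking.

1. Add columns for protein molarity, LDAO molarity and their ratio, taking 1% as about 43 mM.
2. With one unlabelled construct, cover a fivefold protein range at unchanged LDAO and an eightfold range at unchanged ratio. The first can slope downward while the second slopes upward, so neither substitutes for the other.
3. Confirm folding by circular dichroism and assess oligomers before any heating.
4. Follow absorbance at 340 nm against matching detergent blanks, using several ramps within 0.5 to 5°C/min.
5. Obtain each midpoint Tm from A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where w describes the width. Enter no number when there is no transition.
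6. Plot Tm against concentration and speed, and find a dilute, well-folded condition with complete curves and linear behaviour. Try 5 µM, 1% and 1°C/min first.
7. Rescan all six there, using independent refoldings. Add circular dichroism melts at 215 nm in a separate column, since they can read several degrees higher.

He should not adjust the old numbers with a borrowed slope. The concentration pattern has been established for only one variant in one detergent, and its size may differ here.

The new ranking will describe aggregation during a ramp, which, being irreversible, gives no equilibrium stability. NMR also needs far more concentrated protein. Before buying label, he should hold the unlabelled finalists at the intended protein concentration, detergent concentration and temperature for the full week.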